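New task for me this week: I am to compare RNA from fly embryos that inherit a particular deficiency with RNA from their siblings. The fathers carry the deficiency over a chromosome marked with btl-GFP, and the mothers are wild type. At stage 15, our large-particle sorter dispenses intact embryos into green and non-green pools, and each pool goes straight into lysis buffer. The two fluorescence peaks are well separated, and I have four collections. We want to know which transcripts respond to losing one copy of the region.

The objects being sorted are intact embryos, so GFP only has to tell me which chromosome each inherited. I would worry about btl if I were sorting dissociated cells and calling them tracheal, since amnioserosa, lateral ectoderm, endoderm and midline would come along. Here, light from any of those tissues reports the same genotype. I will keep the marker, gate on the two peaks and check a few embryos for age. Then I will extract all pools alike and compare non-green with green, paired by collection.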